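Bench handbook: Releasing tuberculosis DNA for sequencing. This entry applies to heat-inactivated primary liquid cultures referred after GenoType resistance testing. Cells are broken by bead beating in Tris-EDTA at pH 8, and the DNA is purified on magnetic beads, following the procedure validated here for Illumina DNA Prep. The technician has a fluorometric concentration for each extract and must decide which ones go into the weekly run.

1. Confirm the lysis reagent, because an untested one needs a roughly 600 bp PCR and pilot libraries. Alkaline GenoLyse can work after precipitation and bead clean-up, whereas Xpert buffer fails despite high yields. These cells were broken mechanically in Tris-EDTA by a validated procedure, so neither concern applies.
2. Release extracts that meet the normal input requirement. Concentration is a reasonable guide here, and no extra precipitation or compatibility screen is needed.
3. Prepare libraries as usual, checking concentration and fragment size before pooling to catch occasional failures.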